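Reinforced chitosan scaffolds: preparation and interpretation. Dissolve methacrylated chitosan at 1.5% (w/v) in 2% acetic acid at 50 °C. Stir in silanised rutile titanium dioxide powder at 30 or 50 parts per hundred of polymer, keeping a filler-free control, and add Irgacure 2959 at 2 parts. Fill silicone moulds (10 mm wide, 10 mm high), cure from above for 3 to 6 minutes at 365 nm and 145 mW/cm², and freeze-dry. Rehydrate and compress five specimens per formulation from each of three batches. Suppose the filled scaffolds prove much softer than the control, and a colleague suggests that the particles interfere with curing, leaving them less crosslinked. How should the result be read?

The colleague's suggestion can be weighed by comparing how much light the filler and initiator each intercept. The polymer is at 15 mg/ml, giving 4.5 or 7.5 mg/ml of titania and 0.3 mg/ml, about 1.3 mM, of Irgacure 2959. This initiator absorbs very weakly at 365 nm, taking roughly 1% of the light over a centimetre. The control is therefore illuminated throughout, and the generous dose of 26 to 52 J/cm² can plausibly cure it.

Rutile absorbs below about 410 nm and also scatters strongly. With a rough extinction of 1 to 10 square metres per gram for a fine powder, these loadings attenuate the beam over tens to a few hundred micrometres, whereas the mould is 10 mm deep. Even allowing for aggregation and forward scattering, useful light probably reaches only the top millimetre or so. Doubling the exposure adds only a fraction of a millimetre, and silanisation does not remove the absorption. Any radicals generated by the titania are confined to the same lit layer.

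Agglomerates or poor bonding could also weaken the struts. However, the filler makes up only about 9 to 14% of the solid volume, so such defects are a less likely cause of severe softening than the loss of nearly all the curing light. Freeze-drying would conceal that failure, because uncured chitosan also forms a convincing sponge, which then swells, softens or partly dissolves on rehydration.

The colleague is very likely right, specifically because of UV shielding. The filled specimens are probably a cured skin over a largely uncrosslinked body, so the result says little about whether titania reinforces a properly cured network. Comparing gel fractions of top and bottom slices in dilute acetic acid should confirm this. The reinforcement comparison should then be repeated with thermal or redox initiation for all formulations, with comparable conversion verified.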